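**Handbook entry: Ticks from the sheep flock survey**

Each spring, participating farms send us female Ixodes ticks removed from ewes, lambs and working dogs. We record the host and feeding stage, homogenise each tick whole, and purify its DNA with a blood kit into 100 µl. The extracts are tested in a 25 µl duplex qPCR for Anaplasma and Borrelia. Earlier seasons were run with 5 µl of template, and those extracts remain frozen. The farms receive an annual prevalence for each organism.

1. **Load 2 µl of undiluted extract per reaction, in duplicate.** More template seems more sensitive, but ticks taken from animals can carry inhibition through a blood kit and give false negatives. Apply this to flat ticks too, since attachment seems to matter more than visible blood.

2. **Assemble 40–50 test-negative extracts for validation.** Cover sheep, dogs and all feeding stages. Only some extracts are affected, so a handful can easily pass by luck. Never substitute unfed ticks, which may not show the problem. This check is required because results from other laboratories conflict and our chemistry may behave differently.

3. **Spike the master mix with both targets.** Use 10,000 copies of each per reaction, and run each extract at 2, 5 and 10 µl with a spike-only control on the plate. Both are needed because one target can amplify in a well where the other is blocked.

4. **Count absent signals by target and volume, then check Cq.** Inhibition here tends to be all or nothing, so looking only for late curves misses it. Approve a volume only if neither target ever fails, and go lower if 2 µl does not pass. Record the upper 95% limit on the failure rate as about 3/n, which is 7.5% for 40 extracts.

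5. **Repeat all older negatives run above the approved volume before calculating prevalence.** This includes extracts negative for just one organism. Do not rescale old figures using the panel's failure rate, because a panel of negatives is enriched for inhibition.

6. **State the sensitivity.** Detection cannot exceed 1 − exp(−Nv/V), where N is the copy number in the eluate, V is its volume and v is the total volume tested. At 100 copies, one 2 µl well gives 86% and two give 98%. For lighter loads, add wells, or screen at 10 µl and repeat every negative at the approved volume.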